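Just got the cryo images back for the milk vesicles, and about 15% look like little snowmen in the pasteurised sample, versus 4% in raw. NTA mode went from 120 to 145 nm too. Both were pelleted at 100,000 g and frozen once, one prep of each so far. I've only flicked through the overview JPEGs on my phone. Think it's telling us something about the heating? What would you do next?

It could be, but with one prep each I'd treat it as a lead. My guess is that heating makes the vesicles stickier, perhaps through denatured whey protein, and that pelleting and freezing then push them together. Ordinary prep variation comes next, with true fusion during pasteurisation behind that. The NTA shift fits all three, and NTA also counts casein micelles.

1. Open the full-resolution images and look at the necks. Two complete bilayers pressed together mean adhesion, while one continuous membrane around a shared lumen means fusion or deformation. A lobe without a bilayer is probably casein or fat.
2. Have someone code the files, then score about 300 vesicles per sample across several grid squares. Compare similar ice and crowding, since chance overlaps make convincing snowmen. Measure the lobes too: two full-sized ones favour joining over one vesicle pinching in.
3. If the difference survives, split one batch of raw milk and heat half yourself, at 72 °C for 15 seconds or 63 °C for 30 minutes, whichever matches your sample. Remove fat and casein identically, then isolate by SEC without pelleting.
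4. Divide each isolate into fresh, frozen, pelleted, and pelleted then frozen portions. Screen by NTA at matched concentrations and settings, and save cryo for the fresh and doubly treated pairs. Repeat the informative comparison on three independent milk batches.

An excess of snowmen in fresh, heated material would point to the heating itself. If it appears only after pelleting or freezing, heat has made the vesicles more vulnerable to handling, and if it disappears altogether, the first result was probably batch or prep variation. A few tomograms should resolve any ambiguous necks.

Before booking more microscope time, check where the pasteurised milk came from. If it was shop-bought, it was probably homogenised too, which breaks up fat globule membranes and creates new small particles, and that alone could explain both observations.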